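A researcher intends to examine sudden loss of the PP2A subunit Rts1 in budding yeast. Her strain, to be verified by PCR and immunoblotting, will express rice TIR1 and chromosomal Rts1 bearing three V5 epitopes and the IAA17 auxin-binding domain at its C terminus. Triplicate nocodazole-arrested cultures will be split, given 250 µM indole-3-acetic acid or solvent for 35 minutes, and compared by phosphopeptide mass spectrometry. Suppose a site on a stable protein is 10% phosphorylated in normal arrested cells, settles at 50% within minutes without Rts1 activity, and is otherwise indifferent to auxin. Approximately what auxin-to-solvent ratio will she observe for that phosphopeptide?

Let's put rates on the site. If we call the kinase rate constant 1, then 10% phosphorylation requires a total phosphatase rate constant of 9. Reaching 50% without Rts1 leaves 1 for other phosphatases, so Rts1 supplies 8. The ideal ratio is 50 over 10, or five.

Now we ask whether the solvent half really starts at 10%. The tag could impair Rts1, or TIR1 could degrade some without added auxin. Losing a fifth of its activity gives a baseline of 1/8.4, about 12%, and a ratio of 4.2. We would need to lose half to bring the ratio down to three. Rts1 generally tolerates C-terminal tags, and although basal degradation occurs with some targets, nothing here points to a loss that large. A blot alone doesn't establish function, but comparing abundance with and without TIR1, and cell size with the untagged parent, would reveal a substantial problem.

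Next we set depletion against the clock. At this auxin dose, yeast degrons typically remove most of their target in roughly 15–20 minutes, leaving time for a site that settles within minutes. If 5% of the activity survives, we get 1/2.4, or about 42% phosphorylation. The substrate protein is stable and both halves are arrested, so phosphopeptide abundance should follow occupancy, and ionisation efficiency cancels because we compare the same peptide.

We should expect an auxin-to-solvent ratio of about five, or 2.3 on a log2 scale, with slight basal loss or residual Rts1 plausibly bringing it nearer four.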